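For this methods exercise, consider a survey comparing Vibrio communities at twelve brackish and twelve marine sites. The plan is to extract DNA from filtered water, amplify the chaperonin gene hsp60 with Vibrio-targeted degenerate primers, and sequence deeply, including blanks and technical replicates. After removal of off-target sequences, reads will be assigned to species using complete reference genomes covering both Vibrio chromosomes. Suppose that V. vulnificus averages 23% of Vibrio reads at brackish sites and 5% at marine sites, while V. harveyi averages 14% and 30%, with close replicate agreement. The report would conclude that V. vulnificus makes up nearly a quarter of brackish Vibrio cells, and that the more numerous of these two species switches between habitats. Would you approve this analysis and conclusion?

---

Both conclusions turn read shares into cell shares, so the margin available for distortion matters. V. vulnificus leads V. harveyi by 23 to 14 in brackish water, only about 1.6-fold, while V. harveyi leads sixfold in marine water. A relative bias exceeding 1.6 in favour of V. vulnificus would erase the switch.

Counting noise is an unlikely source, given deep sequencing and close replicates. Blanks and off-target removal address contamination. None of these detects a bias that repeats in every tube.

Gene dosage could do exactly that. Although hsp60 is often treated as single-copy, some vibrios carry a second groEL gene on the smaller chromosome. This is background knowledge of the genus, and V. vulnificus is probably among them. If two copies amplify in that species and only one in V. harveyi, the brackish comparison becomes 11.5 against 14. With all other species contributing one copy, renormalizing gives about 13% against 16%, and V. harveyi leads in both habitats. Complete references would assign both copies to the correct species, but correct assignment does not stop a cell being counted twice. Equal amplifiable copy numbers would preserve the ranking, although the claim of a quarter would still depend on the remaining community.

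Degenerate primers pose a related risk. An amplification advantage of just 2% per cycle compounds to about 1.8-fold over thirty cycles. A divergent second copy might also amplify poorly, so simply dividing by the genomic copy number could overcorrect.

What survives a constant species bias is the change in the ratio between habitats, from about 1.6 to 0.17. That roughly tenfold shift is fairly secure, provided it is consistent across sites. The reversal may be real, but these figures cannot establish it.

Approval should be withheld for both statements about cells. The reads should be reassigned by locus using the existing genomes, counting only the shared chromosome I copy, and the remaining bias should be measured with a mock community of known composition. Until then, the report should claim only that V. vulnificus is enriched relative to V. harveyi at brackish sites.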